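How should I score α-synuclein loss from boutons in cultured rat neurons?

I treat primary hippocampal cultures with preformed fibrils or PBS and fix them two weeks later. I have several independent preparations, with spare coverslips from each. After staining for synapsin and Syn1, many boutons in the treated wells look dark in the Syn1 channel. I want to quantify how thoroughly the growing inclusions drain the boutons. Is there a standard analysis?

The standard analysis thresholds Syn1 and calls the negative boutons empty, but it confuses missing protein with protein the antibody cannot reach. Syn1 needs residues 91–99, next to the fibril core, and aggregation may cover them. A partial loss can therefore look like wholesale emptying.

The most useful addition is an antibody against the far C-terminus, around residues 130–140. Here is how to use it.

1. Check that it recognizes rat α-synuclein, and test both antibodies on knockout cells if available.
2. For every preparation and treatment, stain one coverslip for synapsin and Syn1, and a sister coverslip for synapsin and the C-terminal epitope. Primaries from the same host then cannot be confused.
3. Use a third coverslip to verify pathology with pSer129, which could otherwise compete with the C-terminal antibody. Boutons lacking pSer129 may still have masked epitopes.
4. Build masks from synapsin only. Measure α-synuclein above background in each bouton, and check bouton density for degeneration.
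5. Derive each antibody's threshold from its own negative control, and use it for both treatments.
6. Average within each independent preparation. Report the positive fraction and 100 × (1 − fibril mean intensity / PBS mean intensity) separately for each antibody.
7. Confirm that the antibodies label similar fractions in PBS wells, since a mismatch suggests unequal sensitivity. Then move the thresholds up and down to see whether your conclusion survives.

Make the two intensity losses your headline, because they can roughly agree even when the counts differ severalfold. If both stains fade, depletion is supported. If boutons go dark only with Syn1, describe that as possible masking.

Masking has not been firmly established as the cause of such gaps, and affinity may contribute, so let your sister coverslips show what happens in your cultures. Truncation can also erase the C-terminal site, and only biochemical fractionation will establish whether the remaining protein is soluble.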